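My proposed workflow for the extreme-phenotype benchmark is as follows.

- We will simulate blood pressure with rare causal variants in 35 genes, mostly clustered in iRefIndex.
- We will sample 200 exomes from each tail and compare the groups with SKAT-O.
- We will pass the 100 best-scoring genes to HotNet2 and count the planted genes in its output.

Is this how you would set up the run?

I would change the third step. With 100 genes heated, expect most of the reported genes to be noncausal, and the same goes for 50. Retreating to a false discovery rate (FDR) under 0.05 would cost sensitivity or fall below HotNet2's 20-gene minimum, and a local FDR inflection point gives erratic results.

Instead, count the genes with FDR under 0.5. Keep them all if there are at least 20, and otherwise keep the 20 best ranked. Set their heats to −log p, zero everything else, and run the benchmark on that file.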